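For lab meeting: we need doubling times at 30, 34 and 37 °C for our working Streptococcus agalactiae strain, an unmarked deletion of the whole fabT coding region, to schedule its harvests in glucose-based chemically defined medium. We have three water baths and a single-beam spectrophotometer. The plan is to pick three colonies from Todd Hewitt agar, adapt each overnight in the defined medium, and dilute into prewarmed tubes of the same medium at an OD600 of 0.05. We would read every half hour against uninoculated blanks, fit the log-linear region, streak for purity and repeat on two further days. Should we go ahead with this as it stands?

The first consideration is whether this strain can grow in a defined medium that may lack fatty acids. FabT represses the fatty acid synthesis genes, so deleting it leaves the pathway derepressed and should create no requirement for supplied lipid. The deletion can alter membrane composition and hence the response to temperature, but any such effect belongs in the doubling times being sought. With the whole coding region gone, there is also no residual protein to regain function at 30 °C and no simple route to reversion.

Carryover from Todd Hewitt agar could inflate early growth, but overnight adaptation followed by dilution largely removes it. A lag on leaving stationary phase or changing temperature is limited by prewarming and excluded by fitting only the log-linear region. A faster-growing suppressor could arise in one culture, although three colonies and three separate days should expose a sporadic event of that kind.

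The optical measurement comes next. Streptococci form chains and can settle, so optical density is an imperfect guide to cell number. With ordinary mixing before each reading, however, it tracks biomass well enough to schedule harvests. Growth from 0.05 to about 0.4 covers three doublings within the usual linear range. Even a doubling time as short as 40 minutes would give five readings over that span, and slower cultures would give more. Acidification from glucose fermentation mainly affects later growth, outside the fitted region. Drift in a single-beam instrument is handled by the blanks, and contamination is checked by the purity streaks.

Finally, each temperature has only one bath, but a bath has little means of affecting identical tubes other than through its temperature. None of these concerns poses an appreciable risk of misleading harvest times, since the measurements use the same strain and medium as the intended work. The plan should go ahead as it stands.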